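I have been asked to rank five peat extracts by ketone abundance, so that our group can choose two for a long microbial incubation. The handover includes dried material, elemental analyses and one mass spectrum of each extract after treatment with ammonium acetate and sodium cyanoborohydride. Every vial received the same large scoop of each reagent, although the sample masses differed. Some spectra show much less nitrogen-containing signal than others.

I cannot rank these yet. Equal scoops on unequal samples mean unequal doses, and amination of this kind of material has an optimum. Going fivefold past it can cost about half the nitrogen-containing signal. My weakest extract might simply be the most overdosed, and its spectrum would not tell me.

I need everything expressed per oxygen, so I will multiply sample milligrams by oxygen fraction and divide by 16 to get millimoles. Then I will run 2 mg portions of each peat for 48 hours at 2/0.4, 10/2 and 50/10 ammonium/hydride equivalents, with replicate reagent-free controls. Support for 10/2 comes only from river material, so I want to see the maximum myself. Acidification goes in the hood because of hydrogen cyanide.

I will keep the dose where extracted nitrogen and nitrogen-containing signal are both highest. If conversion disappoints, I can give every sample a week, though I will recover less carbon. Only then will I rank them, treating the values as lower bounds that include any aldehydes and leaving close calls unresolved.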